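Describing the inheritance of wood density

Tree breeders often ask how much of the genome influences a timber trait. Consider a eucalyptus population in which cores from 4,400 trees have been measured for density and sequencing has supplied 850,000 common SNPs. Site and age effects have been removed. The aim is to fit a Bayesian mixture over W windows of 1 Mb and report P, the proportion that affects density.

With markers so far in excess of trees, a common-variance fit may include almost every window, probably by fitting noise. Window-specific variances merely strand P near its start, because tiny variances imitate exclusion. Instead, estimate P on a thinned panel, which leaves causal locations unchanged, and then fix it.

Retain about 50,000 evenly spaced SNPs. In an included window with m SNPs, admit each with probability min(1, k/m), using k = 10. Give the common variance a prior mean of Va/(H × P₀ × W × k), where Va is additive variance, H is mean heterozygosity and P₀ is the starting value. From starts of 0.04 and 0.4, sample P from Beta(1 + w, 1 + W − w), with w windows included.

These settings come from limited cattle simulations, so test recovery of known P on the trees' genotypes. If recovery fails, or estimates follow their starts or approach one, thin further or report a range of assumptions.

Then fit every SNP with P fixed at its posterior mean, k = 2 and the variance prior recalculated. Repeat at the credible limits.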